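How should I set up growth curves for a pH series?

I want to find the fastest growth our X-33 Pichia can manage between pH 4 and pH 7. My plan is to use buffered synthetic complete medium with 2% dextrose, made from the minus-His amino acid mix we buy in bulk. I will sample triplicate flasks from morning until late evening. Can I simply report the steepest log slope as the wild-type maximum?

Add histidine before you start the series. X-33 grows more slowly in synthetic complete medium without it, and your sampling falls on the first day, when the gap is widest. Choosing the steepest slope cannot correct for something missing from every flask.

Keep some unsupplemented replicates, and run Y-11430, the ancestral strain, both ways too. If only X-33 benefits, your stock has its own histidine limitation. If both gain equally, it is probably a general nutritional effect, and if neither gains, histidine is not measurably limiting under those conditions. Take enough readings to fit ln(OD) against time clear of the lag, since it isn't settled how much of the slowdown is a delayed start.

I would be careful with the word "maximum." Histidine improves growth in this medium, but there is no established dose, so check whether raising it helps further.

As for "wild-type," X-33 inherited over 70 mutations from GS115, and feeding it removes none of them. Reserve that label for Y-11430, and report your result as X-33 at the stated pH and histidine concentration.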